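Low-D-isomer polylactide (PLA) with about 15 wt% polyethylene glycol (PEG 1000), cooled from the melt at 10 °C/min, crystallizes as α even though its DSC cooling peak lies below 100 °C. Neat PLA cooled the same way forms a little of the less ordered α′. The blend also gives an exotherm just before melting, likely from minor α′ that forms during reheating and then converts to α. The usual reading takes both signs as evidence that cooling produced α′. Because α′ has the smaller melting enthalpy, that mistake inflates the crystallinity formed on cooling by roughly 30% in relative terms. PEG does increase crystallization during cooling, but the mistake can also make it seem to raise the maximum crystallinity reached on reheating.

One unproven possibility is that PEG lowers the temperature boundary between the forms. Alternatively, α could start growing at a higher temperature and simply continue below 100 °C. Either way, assign forms separately to cooling and reheating.

1. Start with a working assumption. For about 10–17 wt% PEG with no cold-crystallization peak, assume α on cooling and α′ for reheating gains. For about 5 wt% or less with distinct cold crystallization, assume α′ in both steps. Diffraction supports these assignments only at 0 and about 15 wt%.

2. Check the cooled form. Run your DSC cooling program, remove the specimen before reheating and record a room-temperature X-ray pattern. Compare the (110)/(200) and (203) positions with neat PLA crystallized at about 85 °C (α′) and 140 °C (α). If they match α, use the α enthalpy for cooling. If they match α′, use the α′ enthalpy.

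3. Integrate the DSC signal from the melt to temperature T (°C), using the extrapolated melt baseline. Divide this heat, per gram of PLA, by Δhα = 45.7 + 0.74T − 0.0011T² or Δhα′ = 20.9 + 0.74T − 0.0011T² (J/g). For blends that cool to α, a workable recipe holds that α fraction constant on reheating and counts any heat beyond its share, up to the exotherm, as α′. The accuracy of the resulting amounts is unproven.

The low cooling peak and pre-melting exotherm occur without a cold-crystallization peak across about 10–17 wt% PEG, whereas a 5 wt% blend cold-crystallizes like neat PLA. In neat PLA, the usual signs correctly indicate α′. Adding 1 wt% of the nucleating agent BHAD to a 10 wt% blend raises the cooling peak by nearly 40 °C and gives α throughout. With other plasticizers, PLA grades or cooling rates, run the X-ray check before choosing an enthalpy. If you cannot, or the pattern is mixed or unclear, report both crystallinities as bounds.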